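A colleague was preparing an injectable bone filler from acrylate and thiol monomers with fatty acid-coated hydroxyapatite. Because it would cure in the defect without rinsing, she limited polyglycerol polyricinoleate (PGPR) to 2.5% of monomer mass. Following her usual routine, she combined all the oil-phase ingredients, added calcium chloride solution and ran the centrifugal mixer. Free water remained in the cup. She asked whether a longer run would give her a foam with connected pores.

I would change the order of addition first. PGPR that meets the particles at the outset can prevent emulsification, probably by shifting their wettability. Saving this small dose until the end protects stability but risks sealed pores. She should incorporate two of three water portions without it, add the PGPR in an equal mass of the recipe's thiol, and follow with the third. Each portion should be shaken in, as centrifugal mixing may itself fail here. This has not worked uniformly across labs, so she should confirm openings in fractured foam by electron microscopy.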